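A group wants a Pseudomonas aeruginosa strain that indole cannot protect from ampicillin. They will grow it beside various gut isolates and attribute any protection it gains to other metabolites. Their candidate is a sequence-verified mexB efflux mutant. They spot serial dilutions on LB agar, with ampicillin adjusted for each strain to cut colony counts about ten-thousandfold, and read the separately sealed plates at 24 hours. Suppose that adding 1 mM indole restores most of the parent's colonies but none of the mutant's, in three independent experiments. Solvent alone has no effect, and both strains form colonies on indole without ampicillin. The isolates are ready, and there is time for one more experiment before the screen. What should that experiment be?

The parent regains most of its colonies with indole, while the mutant regains none. Adjusting ampicillin to give equal killing removes the obvious worry that the mutant was simply overwhelmed. The solvent control, separate sealing and three repeats make solvent effects, vapour passing between plates and chance unlikely. Complementation would tie the result to mexB, but the screen needs the strain to be unresponsive, whatever the cause.

So consider how much indole it will actually meet. Gut bacteria make indole from tryptophan, roughly one molecule for one, and LB supplies something like half a millimolar to one millimolar. A small molecule diffuses about a centimetre through agar in a day, and some indole escapes into the air. Beside a producer, then, I would expect tens to hundreds of micromolar, depending on distance. The tested dose sits at the top of the likely range.

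Ordinarily, failure at a high dose would suggest failure at lower ones. Here, though, two effects compete. Indole can trigger protective responses, but as it approaches millimolar levels it also disturbs membranes and their energy supply. A mutant missing a major efflux pump may tolerate that less well. At 1 mM the harm could cancel protection that would win at 0.2 mM.

Does growth on indole alone exclude this? It shows that indole is not lethal by itself, but a modest burden can be decisive when ampicillin already kills all but one cell in ten thousand. Rescued colonies might also be too small to see at 24 hours. If either happened, the screen could credit indole's work to a new metabolite.

Pairing an indole producer with its nonproducing mutant is tempting, but it would test one uncertain exposure, and the isolates will deliver many.

I would run an indole dose series on the mutant under the screen's ampicillin conditions, using zero and twofold steps from about 0.03 to 2 mM. Keep the parent alongside as the positive control, and recount at 48 hours. Hidden protection is only a risk, but I am fairly sure this is the most useful gap to close. If no dose rescues the mutant, they should proceed.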